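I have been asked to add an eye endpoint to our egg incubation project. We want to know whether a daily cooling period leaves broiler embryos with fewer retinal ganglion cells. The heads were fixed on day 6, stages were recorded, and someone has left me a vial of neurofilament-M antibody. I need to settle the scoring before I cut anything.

That vial would inflate my numbers, because precursors of all retinal neuron types briefly make neurofilament-M, as they do the RA4 antigen. Picking migrating or vitreal cells will not help, since amacrine and horizontal precursors head there too. I will instead count Islet1-positive cells lacking Prox1 in central retina, comparing embryos of equal stage. At day 6, the earliest cholinergic amacrine cells also fit that description, so I will co-stain for choline acetyltransferase and leave those out. Any older embryos would need a more specific marker.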